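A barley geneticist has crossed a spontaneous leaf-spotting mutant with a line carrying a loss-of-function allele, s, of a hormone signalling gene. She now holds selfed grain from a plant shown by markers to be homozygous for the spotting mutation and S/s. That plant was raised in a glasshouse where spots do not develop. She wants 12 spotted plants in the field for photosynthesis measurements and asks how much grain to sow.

Selfing produces S/S, S/s and s/s in proportions of 1/4, 1/2 and 1/4. If they develop spots with probabilities a, b and c, the spotted fraction is p = a/4 + b/2 + c/4.

The heterozygote carries the largest weight, yet nobody has observed b. Calling s recessive from another trait silently sets b = 1, giving p = 0.75 when a = 1 and c = 0. But if cell death requires a threshold signal, one working copy might fall short. Then b = 0 and p = 0.25, and only (1/4)/(3/4), or one third, of clean plants are s/s, so identifying them requires markers.

The normally recessive sid2 suppresses Arabidopsis atips1 dominantly, although the threshold explanation is unproven and barley may differ. She should therefore measure b by growing genotyped heterozygotes beside the spotting mutant under inducing conditions.

Until then, 0.25 is the cautious value. The spotted count is binomial, with mean Np and standard deviation √(Np(1−p)). Requiring Np − 2√(Np(1−p)) ≥ 12 gives about 80 plants, or 100 grains at 80% emergence.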